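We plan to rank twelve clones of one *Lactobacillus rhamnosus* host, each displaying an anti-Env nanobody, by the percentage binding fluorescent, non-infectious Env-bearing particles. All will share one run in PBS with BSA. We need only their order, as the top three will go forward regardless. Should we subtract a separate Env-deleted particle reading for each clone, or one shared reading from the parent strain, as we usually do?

Your blank is a material that can bind in its own right, and subtracting such a blank makes effects look smaller. Env-deleted particles can indeed stick to these bacteria more than Env-bearing ones do, probably through producer-cell glycoproteins and bacterial lectins. That matters when someone wants the amount of specific capture or a pass mark, and is why such assays include 50 mM methyl-α-D-mannopyranoside.

You need only an order, however. Taking the same number from twelve readings cannot rearrange them, even if that number is much too large. Separate blanks would add noise to each score.

Use the shared reading and your usual buffer, without sugar. Sort the differences, including any negative ones, and take the highest three.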